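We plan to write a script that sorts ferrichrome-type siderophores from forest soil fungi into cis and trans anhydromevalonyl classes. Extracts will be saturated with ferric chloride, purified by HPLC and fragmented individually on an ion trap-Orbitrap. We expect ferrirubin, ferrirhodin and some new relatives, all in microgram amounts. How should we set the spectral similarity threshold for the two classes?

Matrix interference is the familiar concern, but purifying each compound should largely remove it.

A threshold, however, presupposes that the classes differ in the data, and isomers may fragment distinctively in only some of their chemical forms. Your workflow supplies iron complexes, in which even ferrirubin and ferrirhodin look similar. The script would probably merge geometries or sort on unrelated structural differences.

Acquire spectra of the protonated iron-free ligands. Pilot the removal with excess 8-hydroxyquinoline (60 °C, 30 minutes), five chloroform extractions and C18 desalting of the aqueous phase. Then score neutral losses at a resolving power near 100,000. Strong loss of 130.074 Da, an internal hydroxyornithine leaving all three acyl groups behind, marks trans. Dominant serial acyl losses of 112.052 Da mark cis. Exclude 130.063, which is acyl plus water, from the trans score. The rule has no known mechanism and a narrow basis, so treat new relatives as provisional and check intermediate scores against standards.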